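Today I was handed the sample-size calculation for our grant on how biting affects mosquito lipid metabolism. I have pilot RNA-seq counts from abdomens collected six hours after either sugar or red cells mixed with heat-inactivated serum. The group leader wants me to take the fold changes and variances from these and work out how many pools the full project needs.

I notice that these fold changes belong to a heated meal, whereas the grant concerns biting. Heating can alter lipid-gene responses, so I might budget around the wrong effect, and extra replicates would never recover a missing response.

I need a matched pilot first. I'll split each donor's serum, heat half at 56°C for 30 minutes, mix each half 1:1 with identical red cells and feed both beside sugar. I'll size the project on unheated versus sugar. Since the evidence is limited, I'll also estimate unheated versus heated, with a confidence interval, in our colony.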